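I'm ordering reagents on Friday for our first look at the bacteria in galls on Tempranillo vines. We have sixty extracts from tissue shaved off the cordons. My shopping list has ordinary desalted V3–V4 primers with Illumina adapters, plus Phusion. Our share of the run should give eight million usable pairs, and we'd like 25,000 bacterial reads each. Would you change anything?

Yes, change the reverse primer, or chloroplast will swamp your data. Compare it with the vine's organelle genes and make it stop on a conserved bacterial base that chloroplast lacks. That lone mismatch can virtually clear chloroplast, with no blocker needed.

Most importantly, add a phosphorothioate bond between its last two bases to Friday's order. Phusion proofreads, so expect it to remove a bare mismatch and undo the benefit. Buying non-proofreading Taq instead also solves this.

Before ordering, search a reference database with no mismatches allowed in the five 3′ bases. Make sure you can accept losing most Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes.

Reports from different labs conflict, so first sequence four extracts with old and new primers, separating bacterial, chloroplast and mitochondrial counts. If chloroplast remains, recheck the base, bond and enzyme. Only when it is nearly gone should you tentatively expect 30–90% bacteria, with mitochondria making up most of the difference.

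Allowing 1.5-fold for uneven pooling, you could then fit 8,000,000 × 0.3 / (25,000 × 1.5) = 64 samples. Recalculate using your poorest pilot fraction.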